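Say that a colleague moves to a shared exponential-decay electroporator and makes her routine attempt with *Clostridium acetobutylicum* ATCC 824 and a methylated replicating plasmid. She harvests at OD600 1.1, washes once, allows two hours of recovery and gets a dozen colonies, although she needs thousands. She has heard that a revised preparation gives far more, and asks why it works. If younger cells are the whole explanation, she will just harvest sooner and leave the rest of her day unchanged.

Her attempt follows the classic method, and the revised one can yield about 3,000 times as many transformants. Why it does so is unsettled. Early harvest may account for most of the increase, but that has not been demonstrated, and the extra wash, DMSO and longer recovery could contribute much of it. Changing only the harvest could therefore forfeit much of the benefit. She should follow the whole procedure:

1. Keep methylating the plasmid, by propagation in *E. coli* carrying pAN2.
2. Grow serial dilutions overnight in anaerobic 2×YTG at 37°C. Transfer 10 mL of one that is still growing well into 310 mL of medium.
3. At OD600 0.2–0.25, spin the culture in six tubes at 5,000 × g for 10 minutes at 4°C.
4. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the final spin.
5. Resuspend in about 1.6 mL of buffer altogether and add DMSO to 10% (w/v), even when pulsing that day.
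6. Keep 590 µL of cells and at least 10 µg of plasmid on ice for two minutes. In a cuvette that takes this volume, pulse at 2.0 kV, 25 µF and infinite resistance.
7. Add 1 mL of warm anaerobic 2×YTG, move the cells into 9 mL more and leave them at 37°C for at least four hours.
8. Spin at room temperature, resuspend in 0.5 mL and spread dilutions on selective clostridial growth medium.

Labs have had mixed results, so she should also pulse her usual cells on the shared instrument with the same DNA, comparing colonies ÷ (µg of DNA × fraction plated). If both yields are low, she should look at methylation and oxygen exposure. Without a clear improvement she should keep her routine, and with one that holds in a second batch she should adopt all eight steps.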